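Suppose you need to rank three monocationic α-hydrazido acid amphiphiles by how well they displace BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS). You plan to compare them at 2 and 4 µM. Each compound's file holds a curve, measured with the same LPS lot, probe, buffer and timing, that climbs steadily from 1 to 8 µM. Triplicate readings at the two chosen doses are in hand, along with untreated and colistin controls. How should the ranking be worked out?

Both comparison doses lie on the measured rising portion of all three curves, under identical conditions. Amphiphiles of this kind can be misranked at doses above roughly their minimum inhibitory concentration, where fluorescence turns downward. Your doses sit where the signal is still climbing, so the ordinary comparison applies.

1. Average the readings for LPS plus probe to obtain F0. This is the signal before any compound displaces the probe.
2. Average the readings for LPS plus probe with 60 µg/mL colistin to obtain Fref. This gives all three compounds a common scale.
3. Convert each sample reading, F, to 100 × (F − F0)/(Fref − F0). This removes the baseline and expresses displacement as a percentage of the colistin response.
4. Calculate the mean and spread of each triplicate, so that scatter is not mistaken for a difference between compounds.
5. Compare the compounds at 2 µM and then at 4 µM, because matched molar doses supply equal numbers of molecules.
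6. Report the ranking from the readings you have, placing the compound with the largest response first.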